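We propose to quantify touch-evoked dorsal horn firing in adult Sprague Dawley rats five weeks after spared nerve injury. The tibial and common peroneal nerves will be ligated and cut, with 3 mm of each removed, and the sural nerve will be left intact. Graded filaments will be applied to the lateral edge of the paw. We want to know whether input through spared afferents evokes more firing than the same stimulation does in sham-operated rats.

We will attribute lateral paw input to spared afferents. That attribution needs extra support after a different operation, ligation and transection of the rat L5 spinal nerve. There, axons grow around the ligature, conduct from the sciatic nerve by two weeks and reach the paw by three to four, so one must confirm disconnection or re-cut the stump and all regrowth just before recording. Our operation is spared nerve injury with 3 mm removed. After removal of 2–4 mm in this model, regrowth ends in a neuroma instead of reconnecting, and the standard analysis applies.

First, we will assign animals randomly to injury or sham surgery and code the recording files so that the analyst does not know the group. Criteria for stable, well-isolated units will be fixed before recording begins.

Second, we will map each unit's receptive field on the lateral paw and apply the same ascending series of forces in both groups. Stimulus duration, spacing and number of repeats will be held constant.

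Third, we will calculate each evoked response as the firing rate during the stimulus minus the rate during an equally long period immediately before it. Repeats will be averaged to give one value per unit at each force. Background firing will be reported separately.

Fourth, we will fit a mixed model with surgery, force and their interaction as fixed effects, and with units nested within rats as random effects, because neurons from one animal are not independent. We will report the difference between injured and sham groups at each force, with its confidence interval.

No second transection or root recording is required to identify the route from the skin. We will record at five weeks as scheduled and present the injured group's results as dorsal horn responses to spared afferent input.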